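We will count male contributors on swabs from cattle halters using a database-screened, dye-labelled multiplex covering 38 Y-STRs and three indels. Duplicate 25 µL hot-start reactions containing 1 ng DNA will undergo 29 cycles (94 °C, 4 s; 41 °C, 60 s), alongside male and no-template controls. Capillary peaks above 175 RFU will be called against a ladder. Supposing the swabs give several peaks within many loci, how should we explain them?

Several peaks at normally single-copy Y-STRs usually indicate several men, provided the primers amplify only their intended targets. Here the samples differ from the controls in an important way: a halter probably carries far more bovine and microbial DNA than human DNA. If the 1 ng is total DNA, little may be human; if it is human-specific, a large foreign load accompanies it.

That background would usually matter little with annealing near 60 °C. At 41 °C, roughly 20 degrees lower, dozens of primers can bind partly matched sites across those genomes. Once copied, such sites become perfect templates, and 29 cycles could readily lift their labelled products above 175 RFU. Human DNA can misprime too. Database screening does not establish specificity at this temperature, and hot start protects only before cycling.

The controls do not cancel this error. The blank has no template to misprime, and the male control, although it may also look messy, lacks the halter background. The ladder assigns only size, so unrelated products can land in allele bins. Stutter could add small peaks one repeat from a parent, but would not explain strong, scattered ones.

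The peaks are therefore most likely to include nonspecific products, especially from cattle DNA, and cannot support a contributor count, even though several handlers are plausible. The extracts should be quantified for human male DNA and reamplified at the multiplex's validated annealing temperature, alongside cow, bull and human female DNA. Only reproducible, non-stutter alleles absent from those controls should set a minimum number of men, allowing for multicopy loci.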